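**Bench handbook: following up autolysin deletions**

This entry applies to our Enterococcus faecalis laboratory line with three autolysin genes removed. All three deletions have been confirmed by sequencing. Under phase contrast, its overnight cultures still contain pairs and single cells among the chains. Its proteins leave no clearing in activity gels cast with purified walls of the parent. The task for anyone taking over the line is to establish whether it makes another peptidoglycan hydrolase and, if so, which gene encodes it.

1. **Use ΔponA ΔpbpF ΔpbpZ cells of our own background as substrate.** This choice matters most. Losing the class A penicillin-binding proteins reduces cross-linking, so limited cutting is more likely to release material and leave a band. Normal walls can stay in place despite being cut. Another strain's walls are a poor shortcut, as they may be less digestible. Check any untested derivative for a raised ratio of muropeptide monomers to oligomers.

2. **Harvest near OD600 0.3, wash and autoclave.** Exponential-phase material is preferable even for stationary-phase enzymes, because its unstripped walls tend to be digested faster.

3. **Strip only half with trichloroacetic acid, then rewash.** Some enzymes require wall polymers, while others work better without them. These effects are known from suspensions, so check both forms in gels.

4. **Cast each preparation separately at about 0.2% weight/volume.** Include parental cells treated identically, to distinguish the effect of the mutations from that of preparation.

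5. **Run extracts and supernatants of the parent and the autolysin mutant.** The enzyme may be secreted, and about 20 µL of overnight supernatant can suffice.

6. **Renature at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.** Allow 72 hours for faint activity to develop, or about 36 hours to compare intensities.

7. **Stain with 1% methylene blue in 0.01% potassium hydroxide.** Digested zones look pale against the remaining walls.

8. **Assign the band.** Analyse the corresponding slice of an ordinary gel by mass spectrometry. Hydrolases can migrate together, so delete and complement each candidate, whatever its abundance. Confirm digestion in solution with purified protein, trying our line's native and stripped walls.

9. **Record blanks as "not detected".** Proteins that need partners or fail to refold can escape this assay. Support for weakened substrates comes from a single enzyme, and the gain is unquantified, so judge it against the controls in step 4.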